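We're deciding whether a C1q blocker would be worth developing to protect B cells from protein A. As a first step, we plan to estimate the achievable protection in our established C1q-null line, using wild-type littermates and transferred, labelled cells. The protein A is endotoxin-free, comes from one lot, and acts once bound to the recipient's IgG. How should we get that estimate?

Endotoxin is the usual worry with a bacterial product, but your preparation is free of it. The harder issue is using a permanent loss to represent a selective block. Other functions can shift around a missing part, and their effects get charged to it. Likewise, a mutation used to separate BRAF kinase pairs also weakens the binding of some drugs, making pairing seem more necessary than it is.

Your nulls probably carry a different antibody pool, and so make less effective complexes. They could display protection that no blocker would reproduce.

Estimate protection only after giving both genotypes the same IgG, since subclass matters and matched totals guarantee little. Inject 1 mg of polyclonal human IgG intraperitoneally the day before transfer, using one batch for treated and vehicle mice alike, and compare depletion at 72 hours. Expect the apparent protection to disappear, and pursue the blocker only if a convincing gap remains.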